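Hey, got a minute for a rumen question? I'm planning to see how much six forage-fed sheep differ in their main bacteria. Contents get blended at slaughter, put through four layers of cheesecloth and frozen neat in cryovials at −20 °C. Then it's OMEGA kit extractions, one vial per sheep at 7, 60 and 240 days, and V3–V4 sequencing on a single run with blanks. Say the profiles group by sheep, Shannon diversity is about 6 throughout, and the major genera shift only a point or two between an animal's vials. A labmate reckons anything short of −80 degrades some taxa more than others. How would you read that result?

The labmate's concern has a reasonable basis. Freezing and kit extraction work best when cells keep their DNA until lysis, or when any released DNA stays intact in the extracted material. Rumen fluid contains nucleases and fragile Gram-negative cells such as Prevotella, and at −20 °C small unfrozen pockets allow slow degradation. To matter here, however, the resulting shifts would have to rival the differences between sheep. Across 7 to 240 days, the main genera move only a point or two, diversity holds, and profiles still group by animal. Continuing selective decay is therefore too small to change the answer.

The series cannot reveal a one-off change during the first freeze and thaw, because every vial undergoes it. That could shift the proportions somewhat, particularly if thawed fluid is pelleted and released DNA discarded. Extracting from whole, mixed contents limits that loss, and freezing at −80 °C also ruptures cells. With similar material treated identically, such a bias is unlikely to manufacture stable, animal-specific profiles.

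The sensible reading is that the sheep differ reproducibly in their main bacteria, and that storage at −20 °C for up to 240 days was adequate for this comparison. Between-sheep differences well above the one or two points seen within an animal can be reported with confidence, assuming unremarkable blanks. The profiles describe blended, strained, frozen contents. Claiming equivalence to fresh or −80 °C material would need a direct comparison, but the present question does not require one.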